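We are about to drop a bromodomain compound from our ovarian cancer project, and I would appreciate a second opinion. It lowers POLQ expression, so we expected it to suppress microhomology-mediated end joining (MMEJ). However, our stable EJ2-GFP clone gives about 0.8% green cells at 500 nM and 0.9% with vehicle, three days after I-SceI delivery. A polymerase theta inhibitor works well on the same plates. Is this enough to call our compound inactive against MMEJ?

Keep the compound until you have tested it on cells that receive no I-SceI. A drug can make an integrated reporter fluoresce by itself, filling the gap left by inhibited repair. Your polymerase theta control shows that the assay responds, but it cannot detect signal contributed by a different compound. More replicates and transfection normalization will not help either.

First, repeat the three-day experiment with 500 nM compound and vehicle, pairing each with I-SceI and with empty vector. Examine the empty-vector pair before anything else. If they agree, your reading of little effect stands. If the compound adds even a few tenths of a percentage point, that is large beside your signal, and the assay is confounded. Do not rely on subtraction, as the two sources may not be additive. This behavior is thinly documented, so I would not presume it from the drug class.

Second, if background rises, obtain non-replicating reporters and linearize them in vitro. Pick an MMEJ substrate whose 6-base microhomologies lie 10 bases from the break. Other colors can cover transfection, homologous recombination, and non-homologous end joining.

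Third, treat for roughly two hours, then transfect cut reporters and, in parallel wells for every treatment, intact ones to account for altered expression. Collect flow data at 24 hours, including a check that cell cycle profiles match.

Fourth, multiply positive cell count by mean intensity for the reporter, and divide by the corresponding transfection marker product to obtain F. Percent repair equals 100 × F(cut)/F(intact). Compare compound with vehicle.

Finally, confirm that your polymerase theta inhibitor suppresses plasmid MMEJ, and that blocking DNA-PKcs nearly abolishes non-homologous end joining while boosting both other pathways.

A drop would justify keeping the compound. It would not prove chromosomal inhibition, because this shorter assay lacks replication and native chromatin.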